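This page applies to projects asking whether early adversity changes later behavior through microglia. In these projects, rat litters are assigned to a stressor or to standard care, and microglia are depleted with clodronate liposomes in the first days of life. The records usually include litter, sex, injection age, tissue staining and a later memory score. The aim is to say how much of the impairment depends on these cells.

Such data usually come from pups that were all anesthetized and injected, with empty liposomes as the control. Because that vehicle can itself alter neonatal microglia, clodronate may prevent an impairment that our handling helped produce. This explanation is unconfirmed, so test it as follows.

1. Include uninjected, saline, empty liposome and clodronate animals in both rearing conditions. This matters most, since only the first two show stress without liposomes.
2. Subtract the standard care mean from the stressed mean per treatment and sex, and compare by interaction contrasts with confidence intervals. Matching control deficits that diminish with clodronate support microglial involvement. Impairment restricted to empty liposomes implicates the vehicle, while impairment in both injected controls alone implicates the procedure.
3. Score the percentage of unbranched microglia a day after saline or vehicle, because average branching can hide changes.
4. Match anesthetics across injection ages where possible, or age and anesthesia will be confounded.
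5. Track repopulation and test unstressed depleted rats, since depletion is temporary and can itself impair behavior.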